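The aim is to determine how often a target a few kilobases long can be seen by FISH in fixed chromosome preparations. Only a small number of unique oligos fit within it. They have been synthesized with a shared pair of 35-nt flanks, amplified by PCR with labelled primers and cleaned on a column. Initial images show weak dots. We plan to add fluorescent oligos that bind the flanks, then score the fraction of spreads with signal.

Double-stranded probes place four kinds of flank on their target, two per strand, so the obvious pair of secondaries misses half. Before scoring, we will co-denature and co-hybridize the probe with four dual-labelled secondaries, comprising each flank sequence and its reverse complement. This permits up to five dyes per strand instead of three, and annealing between secondaries is not expected to erase that advantage. Single-strand preparation should be unnecessary. As validation across preparations is limited, matched-exposure controls must show brightness increasing from zero to two to four secondaries.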